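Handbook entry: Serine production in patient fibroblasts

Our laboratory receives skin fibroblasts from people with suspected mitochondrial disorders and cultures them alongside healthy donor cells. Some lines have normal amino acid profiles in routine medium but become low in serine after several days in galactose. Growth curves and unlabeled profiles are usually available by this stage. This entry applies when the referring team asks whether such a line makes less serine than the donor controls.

Use a short pulse of labeled glucose, even though the cells were grown without it. Glutamine puts little label into the precursor 3-phosphoglycerate (3-PG), and galactose enters glycolysis slowly. Glucose labels 3-PG within minutes, while a defect that developed over days can persist.

1. Culture the cells in unlabeled galactose until the phenotype appears, typically 72 hours. Seed slow lines more densely so that cell numbers match at harvest.
2. Pilot the [U-¹³C₆]glucose dose. Choose the lowest that labels 3-PG well, to limit the disturbance.
3. Add a small volume of concentrated tracer to the existing medium. Do not wash or refeed, because exchanging the medium perturbs the state you want to measure.
4. Quench separate wells at 10 and 30 minutes, with at least three replicates each. Keep to these times, since prolonged glucose exposure may erase the phenotype.
5. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS. Correct for natural abundance, then divide M+3 by the sum of M+0 through M+3.
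6. Examine 3-PG first. When its labeling is substantial and similar across lines, lower product labeling points to a downstream block. If it differs, divide each product fraction by the 3-PG fraction as an approximate correction.
7. Favor 10 minutes if phosphoserine labeling plateaus, because a plateau hides differences. Favor 30 minutes if serine from the medium dilutes the signal.
8. Measure pools in unpulsed galactose wells. Accumulated 3-PG with depleted phosphoserine and serine supports a block that preceded the pulse.

Report the result as a comparison of how adapted cells route new glucose into serine. It gives neither absolute flux on galactose nor the usual carbon source, and it can miss a rapidly reversed defect. Validation is limited, and short galactose pulses have not been compared directly, so always include step 8 for fibroblasts.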